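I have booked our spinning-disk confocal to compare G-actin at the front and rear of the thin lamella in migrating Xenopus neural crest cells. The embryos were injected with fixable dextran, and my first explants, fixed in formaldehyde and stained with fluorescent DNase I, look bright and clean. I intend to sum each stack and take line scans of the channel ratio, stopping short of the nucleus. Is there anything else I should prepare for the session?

Bring sister explants permeabilized before fixation. Your probe binds mitochondria and filament pointed ends as well as monomer, and confocal optics cannot remove that contribution. Give living explants 3–5 minutes in osmotically matched cytoskeletal buffer with 1% Triton X-100 and 10 µM each of phalloidin and taxol. Rinse, fix, stain, and image as usual. At each position, divide their mean background-subtracted DNase I intensity by that of normally fixed explants. Report this fraction beside your scans. Limited growth cone evidence suggests it peaks among organelles, hiding front enrichment. If yours peaks at the front, enrichment there could be false.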